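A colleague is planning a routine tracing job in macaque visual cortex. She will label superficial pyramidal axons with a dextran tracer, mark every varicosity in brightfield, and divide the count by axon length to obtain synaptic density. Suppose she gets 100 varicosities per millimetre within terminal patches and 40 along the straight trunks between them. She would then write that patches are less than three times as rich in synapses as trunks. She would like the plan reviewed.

Recalculate the ratio with the trunk count weighted from 0.4 to 1, leaving patch boutons at about one synapse each. Use separate tallies made at 100× that include very small varicosities. Trunk density then spans 16 to 40 per millimetre and the ratio spans 2.5 to about 6, so "less than three times" survives only if more than about 83% of trunk varicosities are synaptic.

Axons of this shape can fall well short of that. In adult cat primary visual cortex, superficial pyramidal cells filled with horseradish peroxidase have synapses at almost all cluster boutons but only about half their linking swellings. The rest contain mitochondria without vesicles, a difference brightfield cannot reveal. The fraction for dextran-labelled macaque axons is an open question.

Because her claim turns on it, she should re-section mapped patch and trunk samples at 60 nm for serial electron microscopy. She should score vesicles and postsynaptic densities, keeping results separate by size, cell and myelination. One half is the first trunk fraction to plan around, and if the sections agree, she should report a roughly fivefold difference.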